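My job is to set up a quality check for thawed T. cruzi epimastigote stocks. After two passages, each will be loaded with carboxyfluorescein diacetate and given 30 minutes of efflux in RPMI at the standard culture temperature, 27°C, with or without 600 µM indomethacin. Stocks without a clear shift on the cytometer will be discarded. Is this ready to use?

I notice that a pass requires a large response, while the test conditions simply repeat the husbandry. Cells can thrive where one of their activities runs slowly, and then an inhibitor has little to take away. Sound and defective samples come out looking similar.

Here a perfectly good stock might shift fewer than a fifth of its cells, so I could throw it out for having supposedly lost transport.

I'll revise the sheet to separate growth temperature from assay temperature. Indomethacin shifts about half the cells at 37°C, probably owing to quicker export in the vehicle tubes. Loading and efflux will each take 30 minutes at 37°C, with a companion 27°C set recorded for description only. The dose stays at 600 µM, since 300 µM is insufficient. Before fixing a pass mark, I'll run a trusted stock of our strain at both temperatures, with matched controls and a viability stain.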